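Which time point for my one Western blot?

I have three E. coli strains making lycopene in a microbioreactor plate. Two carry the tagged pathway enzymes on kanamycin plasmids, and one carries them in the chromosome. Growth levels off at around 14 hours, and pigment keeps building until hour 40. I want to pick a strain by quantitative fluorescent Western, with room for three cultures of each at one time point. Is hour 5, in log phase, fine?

Your pigment keeps building for a day after growth stops, so late enzyme levels matter. Strains that match at hour 5 can separate by then, and plasmid expression can fade even under kanamycin. That change may be what distinguishes your best producer.

Harvest each strain as its own curve flattens, before density drops. Match pH and, where resistance allows, antibiotic exposure, and normalize bands to total protein. Evidence for this timing is thin and comes from clostridia, so check against final lycopene titers and let those settle any disagreement.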